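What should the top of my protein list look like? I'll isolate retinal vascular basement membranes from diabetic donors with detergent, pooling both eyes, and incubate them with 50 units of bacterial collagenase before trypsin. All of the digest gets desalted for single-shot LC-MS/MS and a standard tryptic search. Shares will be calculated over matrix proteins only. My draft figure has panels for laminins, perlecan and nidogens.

**Best answer:** People usually fret about leftover cellular proteins, but your matrix-only denominator keeps them out of the shares.

More interesting is that your preparation breaks down one of the ingredients being counted. It's easy to write off such an ingredient, but when there's a lot of it, even a small durable portion can stand out. Bright fluorescent reporters can remain directly visible after formalin and paraffin embedding, probably because cells contain so much that most can be lost.

Here the ingredient is collagen IV. Collagenase chops its helix into pieces that your search overlooks, but leaves the NC1 end domains, which probably account for its strong tryptic signal. Your draft therefore underrates it and omits one of the main results.

Add a collagen IV panel, because it stays near the top when the whole digest is analyzed. Expect roughly 13–21% of matrix peak area for its chains combined, beside 20–25% for laminins and 5–10% for perlecan. These are approximate signal shares from one laboratory, so don't insist on an exact rank. Plot individual chains as well as the total, and look for α1 at about twice α2. If collagen IV comes out weak, inspect solubilization and the NC1 peptides before blaming collagenase.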